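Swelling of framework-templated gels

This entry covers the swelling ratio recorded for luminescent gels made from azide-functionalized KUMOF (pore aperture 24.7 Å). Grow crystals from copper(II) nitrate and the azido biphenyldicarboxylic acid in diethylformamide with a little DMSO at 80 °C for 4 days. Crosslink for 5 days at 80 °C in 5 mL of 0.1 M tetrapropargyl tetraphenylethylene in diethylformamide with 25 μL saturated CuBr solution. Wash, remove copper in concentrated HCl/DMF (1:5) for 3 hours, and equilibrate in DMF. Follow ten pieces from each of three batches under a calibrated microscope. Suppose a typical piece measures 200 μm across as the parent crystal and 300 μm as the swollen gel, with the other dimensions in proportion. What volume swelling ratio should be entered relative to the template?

Let's first ask whether the crystal we measured is really the template for the gel. Five days at 80 °C could conceivably disrupt the lattice before the network forms. To change our number, though, pieces would have to dissolve, fragment or deform appreciably. The crystals grew at that same temperature in essentially the same solvent, the click reaction is mild, and the 24.7 Å apertures should admit the crosslinker. The azides react on the linkers' side groups, leaving the copper carboxylate joints to hold everything in place. Some local disorder is possible, but gels that retain the parent proportions argue against gross collapse, and local disorder would not alter the starting volume we measured.

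Next we remove the copper with acid, which deliberately destroys the lattice and frees the covalent network to swell. Because we then equilibrate in DMF, the final size describes the gel in that solvent.

Each dimension grows by 300/200 = 1.5, so the volume grows by 1.5³ = 3.375. We should enter a volume swelling ratio of about 3.4 in DMF, defined as swollen gel volume divided by parent crystal volume.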